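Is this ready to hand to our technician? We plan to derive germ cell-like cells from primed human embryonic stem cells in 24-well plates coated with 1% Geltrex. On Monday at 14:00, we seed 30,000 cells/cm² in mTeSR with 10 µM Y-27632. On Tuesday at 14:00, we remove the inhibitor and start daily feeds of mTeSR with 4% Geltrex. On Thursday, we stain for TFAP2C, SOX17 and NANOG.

Reading down your list, I see a day in which the cells are just left to settle before induction begins. On paper nothing happens in such a pause. In stem cell work, though, the state of the cells when a signal arrives can matter as much as the signal, and a protocol with every concentration right can still make the wrong tissue.

That is what happens with a Tuesday overlay. Cells first covered with Geltrex at 24 hours form mainly epiblast-like cysts or amniotic tissue, and Thursday's stain would find no germ cell-like cells. Why the day matters is still an open question. You would probably try another density or a gel bed next, and neither rescues a late start.

So make one change before you hand it over: move the first overlay to Monday at 16:00. At about 2 hours after seeding, it gives irregular, mixed cysts in which germ cell-like cells arise beside amnion-like ones. Ask your technician to mix 4% Geltrex into cold mTeSR and to exchange the medium gently, as the cells will have only just attached. This first overlay must also contain 10 µM Y-27632, because ROCK inhibition still has to last the whole first day. Tuesday at 14:00 then becomes the second overlay, and the first without inhibitor, with daily renewals after that.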